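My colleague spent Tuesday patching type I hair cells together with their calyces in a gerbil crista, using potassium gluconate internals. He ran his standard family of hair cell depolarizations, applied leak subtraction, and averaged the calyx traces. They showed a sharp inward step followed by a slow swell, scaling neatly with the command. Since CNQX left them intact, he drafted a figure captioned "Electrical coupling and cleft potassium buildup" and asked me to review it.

Such traces can arise from a working synapse, or from an unsealed hair cell pipette driving K+ onto the calyx with each depolarization. Both sources scale with voltage and resist CNQX, so his caption is premature, and his leak subtraction removed the best evidence.

He should first reopen the unsubtracted hair cell channel for those exact sweeps. Holding voltage divided by holding current should exceed roughly 100 MΩ. Steps of ±10 mV around −100 mV should produce membrane capacity transients, and larger steps should reveal nonlinear activation and tails. Missing transients and a straight current-voltage line through zero, after offset correction, mean the cell was lost.

Two calyx features would back up that diagnosis. One is equal jumps at the start and end of the command. The other is a slow time constant within about 10% of that obtained by stepping the calyx itself by +10 mV. The cutoffs are approximate, so the hair cell record counts most.

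I advised rebuilding the figure from intact sweeps only, and dropping the claim if none remain.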